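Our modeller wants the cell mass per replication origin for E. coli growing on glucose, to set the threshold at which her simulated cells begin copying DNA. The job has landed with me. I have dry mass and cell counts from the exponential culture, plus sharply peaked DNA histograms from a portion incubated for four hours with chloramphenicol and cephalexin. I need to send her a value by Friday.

Most people would divide mass per cell by the histogram's mean chromosome number. But chloramphenicol, despite stopping translation immediately, allows more late initiation than rifampicin, even when peaks are sharp. My denominator is therefore an upper bound. If it's a quarter high, mass per origin comes out a fifth low.

I'll repeat with 300 µg/ml rifampicin plus 36 µg/ml cephalexin for about four hours and divide pretreatment mass per cell by that mean. Since labs' findings conflict, I'll check both drugs on one split culture. Meanwhile, she gets only a lower bound.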